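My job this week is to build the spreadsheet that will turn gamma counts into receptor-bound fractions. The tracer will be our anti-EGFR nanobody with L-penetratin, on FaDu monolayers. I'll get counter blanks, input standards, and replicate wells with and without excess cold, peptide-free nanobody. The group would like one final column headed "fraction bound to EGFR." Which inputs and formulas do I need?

I need more wells than I'm being offered. My instinct is (total − blocked)/input, but cold nanobody removes part of this conjugate's binding even on HEK293 cells, which supposedly lack EGFR. Any off-target counts it displaces would land in my receptor column, so I couldn't even head that column "minimum."

I'll ask for verified receptor-free cells, ideally a FaDu knockout, with and without blocker under identical conditions. After blank subtraction, the sheet will calculate two fractions:

P = (FaDu total − FaDu blocked)/input

N = (knockout total − knockout blocked)/input

I'll display replicate scatter with each. If N exceeds its scatter, some blockable signal is independent of EGFR, and my first attempt at a correction will be P − N. That formula hasn't been validated, and it relies on both lines having equal displaceable background. It therefore gets the heading "estimated receptor-bound fraction," with P always visible next door.

P itself will be headed "blockable fraction," and I'll set the estimate to stay empty whenever the knockout entries are missing.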